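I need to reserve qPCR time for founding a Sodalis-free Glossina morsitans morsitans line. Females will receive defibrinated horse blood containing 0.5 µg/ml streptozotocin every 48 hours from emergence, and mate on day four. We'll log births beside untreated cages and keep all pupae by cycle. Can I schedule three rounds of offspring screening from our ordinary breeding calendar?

Your calendar assumes that medicated mothers keep reproducing, which can fail when a drug injures the host, even if its essential symbiont survives. With streptozotocin, 2.5–20 µg/ml causes ovarian atrophy and ends deposition after one cycle, probably by direct toxicity, since Wigglesworthia remains normal. That would leave two bookings empty.

It takes a damaging dose, though. Yours is 0.5 µg/ml, in the very fly and blood for which continuous feeding preserves fecundity and gives cleared offspring.

Go ahead with the ordinary calendar. Allow roughly a month for pupal development, book the first round for when the first cohort emerges, and space the others nine or ten days apart. In each round, run Sodalis qPCR and culture with untreated positive controls, and choose founders from the cleared cohorts.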